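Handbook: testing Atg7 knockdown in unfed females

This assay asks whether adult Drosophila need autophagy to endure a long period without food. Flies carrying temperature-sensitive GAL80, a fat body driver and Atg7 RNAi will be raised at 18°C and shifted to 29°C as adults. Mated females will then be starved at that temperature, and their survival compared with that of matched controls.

1. Pour 2% agar with ions, trace metals and acetic acid buffer (10 kcal per finished litre), following the holidic diet recipe but dropping all other components. The usual phosphate-buffered saline (PBS) medium narrows the sampling window: in at least one genotype, females at 29°C die sooner on it, whereas this agar allows up to about ten days.

2. With a new background, first divide one batch between both media at 2% agar, a few vials each. Keep PBS if there is no gain, since genotypes may differ.

3. Give every group the same medium, so that its effect cannot pass for an Atg7 effect.

4. House 15 females per vial at 65% humidity and transfer every second day to limit drying. Count deaths twice daily to resolve small shifts.

5. Sample spare vials before starvation and by day 2, because sensitive flies may not reach later collections.

6. Assay triglyceride and glycogen in dying flies, since death alone cannot reveal what remains. Report earlier death as starvation sensitivity, and claim exhausted reserves only when both assays support it.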